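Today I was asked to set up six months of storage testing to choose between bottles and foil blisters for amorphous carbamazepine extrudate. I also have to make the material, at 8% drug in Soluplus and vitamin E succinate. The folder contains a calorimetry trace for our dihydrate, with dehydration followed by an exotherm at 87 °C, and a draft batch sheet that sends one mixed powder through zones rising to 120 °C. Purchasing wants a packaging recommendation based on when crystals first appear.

I cannot time the appearance of crystals if they are there on day zero, and this batch sheet invites that. The exotherm suggests that the dried drug is briefly disordered. In a mixed feed, it could recrystallize before the polymer flows, seeding the samples in both packages.

So I will fix the process first. I will melt the 70:30 carrier alone at 140 °C through two kneading blocks, then hold the barrel near 60 °C from the drug port onward, checking the actual melt temperature. Fully hydrated drug will enter from its own feeder, directly before a 90° kneading block. For 6 g/min of dry product, I need 6 × 0.08 / (1 − 0.132) = 0.55 g/min of dihydrate.

Before packing anything, I will inspect it under polarized light beside an identically processed anhydrous control, since diffraction can miss traces. Crystals would send me back to stronger mixing or lower loading. I will also record starting moisture. Storage stability by this route is unknown, so both packages need the full test, filled from one verified batch.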